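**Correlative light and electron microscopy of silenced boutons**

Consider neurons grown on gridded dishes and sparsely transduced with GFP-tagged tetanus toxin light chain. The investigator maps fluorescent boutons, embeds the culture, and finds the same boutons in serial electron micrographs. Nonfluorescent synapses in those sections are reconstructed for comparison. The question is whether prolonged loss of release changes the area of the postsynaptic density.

The telling detail is that fluorescence alone decides which synapses count as active. Because the toxin is catalytic, boutons can lose VAMP2 with no detectable GFP, and ordinary micrographs will not reliably expose them. Including them dilutes the difference, even with the strictest fluorescence threshold. Instead, transduce sister dishes on the same day, just as sparsely, with reporter-only virus, and reconstruct synapses at fluorescent boutons in both groups. Evidence for this hidden silencing comes from one culture system, so gauge its extent by staining a parallel dish for bassoon and uncleaved VAMP2.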